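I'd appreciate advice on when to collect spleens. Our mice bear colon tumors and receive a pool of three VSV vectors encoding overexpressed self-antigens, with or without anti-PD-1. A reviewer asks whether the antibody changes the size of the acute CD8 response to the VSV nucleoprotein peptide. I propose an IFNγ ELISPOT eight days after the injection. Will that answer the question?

Yes, collect on day 8. Waiting until about day 30 matters when you are judging the encoded self-antigens, whose responses can surface slowly at pooled doses. Your readout is a viral peptide, and that response peaks around days 7-10 before contracting. Give both groups the same vector dose and harvest them together. Plate purified CD8 cells with presenting cells, with and without nucleoprotein peptide, at densities low enough to count. Then compare background-subtracted spots per million CD8 cells between the groups, treating each mouse as one replicate.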